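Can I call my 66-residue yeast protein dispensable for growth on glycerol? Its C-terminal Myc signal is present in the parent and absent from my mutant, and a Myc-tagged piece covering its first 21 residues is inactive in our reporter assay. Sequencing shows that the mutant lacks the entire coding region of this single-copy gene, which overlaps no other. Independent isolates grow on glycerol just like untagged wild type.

A band disappears either because translation stops before the tag or because the protein is not made at all. The first case needs care, since an early stop can leave an active peptide that looks dead once tagged. Your mutant lacks the entire coding region, so there is no leftover peptide, and your conclusion does not depend on the tagged piece. You have already tested a true null. Go ahead and report that the protein is dispensable for growth on glycerol under the conditions you used.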